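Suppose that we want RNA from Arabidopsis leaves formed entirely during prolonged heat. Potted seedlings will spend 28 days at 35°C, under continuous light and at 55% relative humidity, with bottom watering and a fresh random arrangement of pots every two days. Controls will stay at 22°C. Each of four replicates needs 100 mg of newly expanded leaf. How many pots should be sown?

Uneven conditions across the shelf are the usual concern, but repeated randomisation spreads those among the replicates. The weightier feature is that the air is heated without being made correspondingly moist. Evaporation follows the gap between the vapor that air holds and the vapor that it could hold, and at a fixed relative humidity this gap widens rapidly with temperature. A full reservoir helps only as fast as water can travel from it.

Here the reservoir is the pot, the route is a seedling's small root system, and the gap is about 2.5 kPa. Plants in such air can be expected to stall or die, probably from water shortage in the shoot. A pot count based on healthy rosettes would therefore yield too little tissue, and extra pots would mostly supply more stalled plants, wrongly suggesting that leaves cannot form at 35°C.

The count can be settled only after the air is corrected. Potted Arabidopsis grown for weeks above about 32°C should have at least 80% relative humidity, however well it is watered, and can then keep making leaves even at 36°C. Establish seedlings for seven days at 17°C, and transfer a pilot tray to 35°C and 80%, verified by a logger among the plants. This working minimum comes from limited experience, so confirm that new leaves keep appearing. Weigh them at day 28, calculate the pots needed for four 100 mg samples, add spares, and run the experiment at that same humidity.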